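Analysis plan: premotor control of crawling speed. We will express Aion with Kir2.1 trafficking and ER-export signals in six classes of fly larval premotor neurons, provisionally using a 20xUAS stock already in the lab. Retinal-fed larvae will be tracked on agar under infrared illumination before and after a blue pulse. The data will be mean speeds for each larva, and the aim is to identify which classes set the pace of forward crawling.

Each recorded speed reflects both the condition in which the larva arrives and any effect of the pulse. Subtracting the first reading from the second conceals an abnormal starting point. High expression of this construct can disturb unactivated behavior in larval nociceptive circuits, and because premotor neurons remain an open question, we will examine baselines first.

New crosses will use 5xUAS-Aion, which is sufficient for silencing. Any 20xUAS cross will be retained only if it meets the same criteria below.

For every driver, we will compare pre-pulse speed with that of retinal-fed driver-only and effector-only controls. A discrepancy will trigger a retest after stray light has been excluded and closing light applied. If speed normalizes, we will tighten light control. Otherwise, we will try reduced expression and reassess.

Crosses with matching baselines will be measured after opening (460 nm, 8 mW/cm², about 5 seconds) and after closing (595 nm, 7 mW/cm²). We will identify a class as regulating speed when opening changes speed relative to controls and closing reverses the change.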